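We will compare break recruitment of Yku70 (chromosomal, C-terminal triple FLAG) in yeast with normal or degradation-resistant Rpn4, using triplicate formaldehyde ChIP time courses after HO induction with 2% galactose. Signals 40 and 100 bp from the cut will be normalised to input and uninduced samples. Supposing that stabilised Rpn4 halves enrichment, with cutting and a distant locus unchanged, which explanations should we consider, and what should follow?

If this comparison misled you despite equal cutting and a flat distant locus, one place to look would be the tag, since neither control shows that Yku70-FLAG functions normally. Both strains carry the same tag, however, so a modest impairment would affect both. To create a twofold difference it would have to interact with Rpn4 status, for example by making Yku70 unusually sensitive to extra proteasome. That is unlikely for a small epitope if the normal strain shows robust recruitment. Comparing end-joining survival with the untagged parents would cover it, but I would not hold up the experiment.

Your controls also cannot see how long the ends remain suitable for Ku. Stabilised Rpn4 could shift the cell cycle towards S/G2, when resection displaces Ku, and input normalisation corrects for lost DNA but not for that displacement. Halving the signal would take a substantial shift or markedly faster resection. Your time course helps here: a similar early signal followed by faster decay suggests poorer retention, whereas a deficit from the first time point favours reduced loading.

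I would read the result as a real reduction in Yku70 occupancy at the break. The first explanation to consider is less available Ku, through altered YKU70 or YKU80 expression or increased turnover, since Rpn4 raises proteasome levels and has other transcriptional targets. The alternatives are impaired loading or faster removal at normal Ku abundance. Start with immunoblots of Yku70 and Yku80 and their transcript levels under your induction conditions, alongside flow cytometry. If protein is low with normal message, measure its half-life, and in either case test whether restoring Ku restores enrichment. If abundance is normal, repeat the ChIP in G1-arrested cells and measure resection. Then use an end-joining assay to establish whether the lower occupancy actually costs the cells repair.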